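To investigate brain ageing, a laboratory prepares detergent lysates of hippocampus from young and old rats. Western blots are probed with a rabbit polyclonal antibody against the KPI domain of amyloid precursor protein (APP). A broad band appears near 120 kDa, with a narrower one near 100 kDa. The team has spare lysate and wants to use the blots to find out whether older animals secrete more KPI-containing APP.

**1. Can the two bands be read as sAPPα and sAPPβ?**

Their appearance does not justify that. In human cortex, anti-KPI can label a band near 100 kDa that antibodies to neither cleaved end detect, possibly APLP2 or immature APP. Counting such a band could mimic or conceal an age effect. The human evidence is slight, so the assignment must be repeated in rats.

**2. How should the team choose what to measure?**

Using antibodies validated for rat, they should resolve spare lysate on a 7.5% gel, image anti-KPI and cleavage-specific anti-sAPPα in separate channels, and probe adjacent lanes for sAPPβ. Antibodies sharing a host need separate lanes. They should quantify only the KPI band aligned with the upper sAPPα band, keeping equal-sized boxes above the gap between the KPI bands, then subtract background and normalise. The lower band gets its own record.

**3. What would a stronger upper band mean?**

It would mean more pooled APP-KPI, because detergent lysates also contain full-length APP at nearly the same position. Claiming greater secretion requires a matching increase in the upper band with a cleavage-specific antibody.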